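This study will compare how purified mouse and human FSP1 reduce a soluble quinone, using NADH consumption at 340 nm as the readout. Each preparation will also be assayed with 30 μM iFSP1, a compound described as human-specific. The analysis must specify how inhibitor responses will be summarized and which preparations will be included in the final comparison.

Inhibition will not be an exclusion criterion. With resazurin as substrate, iFSP1 inhibits purified mouse FSP1 as well as human, with IC50 values of roughly 13 and 0.3 μM respectively. Selectivity with quinones is unsettled, so we will not assume that the mouse enzyme is spared. We will titrate verified enzyme from each species with our quinone, normalize initial slopes to DMSO, and fit against log dose across three independent runs. Active preparations that match their own species' quinone curve will be included, even when 30 μM inhibits them.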